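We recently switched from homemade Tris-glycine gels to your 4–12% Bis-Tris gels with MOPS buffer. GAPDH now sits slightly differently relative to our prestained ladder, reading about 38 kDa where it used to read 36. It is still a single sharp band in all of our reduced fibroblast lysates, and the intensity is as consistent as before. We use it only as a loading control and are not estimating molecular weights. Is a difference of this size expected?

Yes, a shift of about 2 kDa is expected. Proteins migrate a little differently in Bis-Tris gels with MOPS than in Tris-glycine because the pH and buffer ions differ. Prestained markers are especially affected because their attached dyes alter mobility, so much of the shift may be in the ladder itself.

A single sharp band with consistent intensity means you can keep using GAPDH as your loading control with no protocol changes. When labeling figures, use the ladder manufacturer's apparent molecular weights for Bis-Tris with MOPS, which often differ from the Tris-glycine values. If you cut membranes before probing, leave a little extra margin the first time, as your other targets may also shift relative to the markers.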